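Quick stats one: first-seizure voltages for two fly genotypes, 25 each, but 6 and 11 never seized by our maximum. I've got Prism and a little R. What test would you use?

I'd use a log-rank test, with voltage in place of time and nonseizers right-censored, since dropping them or counting them as seizing at your maximum would bias thresholds downward.

Censoring assumes their thresholds lie above your maximum, but earlier weak trains may suppress seizures, unequally across genotypes. Before reporting thresholds, start fresh flies well above the typical threshold, keeping the same maximum. If more seize, instead compare genotypes' fractions seizing under each schedule with Fisher's exact test.

In Prism, make a Survival table with one row per fly. Enter first-seizure voltage as X and 1 under its genotype, or maximum voltage and 0 for nonseizers. Report the Kaplan-Meier curves, median thresholds and fractions seizing (19/25 and 14/25). The second median will be imprecise because barely half seized.

If you used only a few voltage steps, giving many ties, I'd choose Mann-Whitney over log-rank, with nonseizers tied at the highest rank. That works provided every fly had the same steps and maximum.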